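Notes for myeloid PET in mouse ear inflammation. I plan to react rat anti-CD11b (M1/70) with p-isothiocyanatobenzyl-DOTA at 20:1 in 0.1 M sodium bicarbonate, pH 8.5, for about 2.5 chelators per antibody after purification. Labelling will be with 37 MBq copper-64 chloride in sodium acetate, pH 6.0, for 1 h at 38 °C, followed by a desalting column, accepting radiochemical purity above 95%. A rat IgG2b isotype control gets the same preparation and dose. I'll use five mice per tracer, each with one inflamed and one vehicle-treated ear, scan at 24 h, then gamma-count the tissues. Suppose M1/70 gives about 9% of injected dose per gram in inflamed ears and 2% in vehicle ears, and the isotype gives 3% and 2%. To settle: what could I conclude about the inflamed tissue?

Let's follow the copper from the vial to the ear. It either enters DOTA on the antibody or remains unbound, and desalting with purity above 95% leaves little free copper to inject. Could the chelators have spoiled the antibody carrying it? The 20:1 ratio is only the feed, and we end up with about 2.5 chelators among roughly 80–90 lysines, most far from the binding sites. We would need to inactivate much of the antibody to lose targeting, which is unlikely at that loading. Damage would also push M1/70 towards the isotype value, so it cannot explain 9% against 3%.

After injection, some copper leaves DOTA and goes mainly to the liver, but both tracers share that chemistry. M1/70 also binds cells in blood, spleen and marrow, leaving less free antibody circulating. That makes the isotype an imperfect match for exposure, but it probably overstates M1/70's passive background. Some label may ride into the ear on recruited cells, which still represents CD11b binding.

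At the ear, antibody can remain in dilated vessels, leak into oedema fluid or bind Fc receptors. Could that account for our signal? We would need those routes to raise uptake from 2% to 9%, yet the matched IgG2b rises only from 2% to 3%. Finally, about 27% of the copper-64 remains at 24 h, which is ample for counting, and decay-corrected counts from weighed ears avoid PET's underestimation of such thin tissue.

We can therefore conclude that the inflamed ear shows CD11b-specific uptake, consistent with accumulation of myeloid cells. Uptake is 4.5 times that in the vehicle ear and three times the isotype value, with roughly 6 of the 9 percentage points attributable to targeting. That does not give us a cell count or cell type, since neutrophils, monocytes and macrophages all carry CD11b and activation raises its surface level.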